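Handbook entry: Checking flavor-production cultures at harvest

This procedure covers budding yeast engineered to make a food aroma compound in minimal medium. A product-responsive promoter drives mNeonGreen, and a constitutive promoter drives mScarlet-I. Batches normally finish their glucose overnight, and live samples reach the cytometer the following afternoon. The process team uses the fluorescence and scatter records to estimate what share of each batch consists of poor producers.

The important detail is that sampling comes hours after glucose exhaustion. By then a substantial share of cells, sometimes most, may be strongly acidic. Acid dims mNeonGreen far more than mScarlet-I in yeast, so a green-to-red threshold can label good producers as poor ones.

1. Make mScarlet-I the sensor output and remove the constitutive copy, so that the signal withstands acidification. Confirm the response to a known stimulus, because rebuilding can change it.
2. Score unbudded singlets as red height divided by forward-scatter height. This roughly corrects for expression capacity without requiring a green reference.
3. Take constitutive strains of each color through the same batch process. Red should scale with scatter and give one normalized peak, while split green warns of an artifact.
4. Include pHluorin2 in strains lacking mNeonGreen, since their emissions overlap. A low ratio of violet-excited to blue-excited emission identifies acidic cells.
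5. Separate the pH groups with a two-component Gaussian mixture and compare their red scores. Interpret remaining differences cautiously, because growth also differs between them.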